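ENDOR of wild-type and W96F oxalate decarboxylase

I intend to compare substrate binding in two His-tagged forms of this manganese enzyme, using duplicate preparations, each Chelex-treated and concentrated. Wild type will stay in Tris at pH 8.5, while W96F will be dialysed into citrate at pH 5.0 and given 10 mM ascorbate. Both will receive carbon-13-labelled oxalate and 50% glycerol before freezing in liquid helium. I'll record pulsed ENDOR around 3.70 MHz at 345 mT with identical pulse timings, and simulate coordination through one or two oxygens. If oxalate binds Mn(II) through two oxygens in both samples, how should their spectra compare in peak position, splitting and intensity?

At 345 mT, carbon-13 resonates at about 3.70 MHz, and weak hyperfine coupling places peaks on either side. Bidentate oxalate puts both carbons roughly 3 Å from Mn(II), giving dipolar couplings of roughly 0.7–0.8 MHz. This depends on local geometry, with little direct influence from buffer or pH.

Background carbon is unlikely to imitate that pattern. Glycerol supplies roughly 0.2 M natural carbon-13, but mostly at distances that give signal close to the central frequency. Any directly coordinated protein or citrate carboxylate is only 1.1% carbon-13, about ninety times less per position than the label. An unlabelled-oxalate blank would reveal both this and instrumental features.

Substrate could also run out. As a rough illustration, 1 mM enzyme turning over once per second would consume 50 mM oxalate within a minute. However, wild type is nearly inactive at pH 8.5, while W96F impairs the electron transfer that supports catalysis. Ascorbate further suppresses the required Mn(III), and at 10 mM it exceeds dissolved oxygen roughly fortyfold. With cold mixing and prompt freezing, both samples should retain oxalate.

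The spectra should therefore have essentially the same peak positions and splitting, with a main doublet centred near 3.70 MHz and separated by roughly 0.5–1 MHz, depending on the contact contribution. Monodentate binding would instead give two inequivalent carbon couplings. Normalized shapes should nearly superimpose, but absolute intensities need not match, because Mn(II) content, oxalate occupancy and relaxation can differ even with identical pulse timings.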